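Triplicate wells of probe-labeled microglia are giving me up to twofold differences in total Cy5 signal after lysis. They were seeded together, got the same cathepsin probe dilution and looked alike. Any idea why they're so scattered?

My best bet is uneven cell loss during washing or uneven recovery at lysis. Microglia can lift during washes, while those that remain can be hard to harvest completely. Check the wells under the microscope after the last wash and again after lysis. Wash gently down the wall with warm PBS containing calcium and magnesium, then scrape each well in the same volume of lysis buffer.

The next candidate is leftover free probe, especially if it is unquenched and you read whole lysate. Some unquenched Cy5 probes also label serum albumin, so uneven carryover of medium can add to the scatter. Wash three times and remove the last wash completely. Uneven dosing is also possible if you pipetted DMSO stock into each well, so use one master mix in medium. Seeding differences are easy to miss by eye too, so resuspend between wells and avoid the plate edges.

To tell these apart, run a BCA on the lysates you have, then load equal protein on a gel, scan for Cy5 and stain for total protein afterwards. If the original signal tracks protein and the bands even out, it was cell number or recovery. If the scatter sits at the dye front, it was free probe, and if it sits near 66 kDa, it was probably albumin. If the cathepsin bands still differ, look at dosing and incubation time.

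For the next run, quantify cathepsin bands relative to total lane protein, which is much more forgiving than total lysate fluorescence.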